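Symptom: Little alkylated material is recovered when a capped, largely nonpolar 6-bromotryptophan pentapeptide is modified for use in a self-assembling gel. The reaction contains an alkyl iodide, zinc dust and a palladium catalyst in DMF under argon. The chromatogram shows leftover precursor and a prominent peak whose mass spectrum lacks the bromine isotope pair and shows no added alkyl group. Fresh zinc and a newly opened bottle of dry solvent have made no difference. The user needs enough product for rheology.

Likely cause: The peptide is poorly soluble in DMF, a condition associated with both incomplete Negishi coupling and debromination. Confirm this by mixing peptide and DMF, without zinc, at the working concentration.

Remedy: If solid or gel remains, restart in three volumes of anhydrous DMF to two of anhydrous DMSO, and check dissolution again. Warming and additional reagents are unreliable fixes. Avoid replacing all the DMF, since the reaction accepts DMSO but does better with less of it. A 3:1 blend can work even with some solid left. Neither ratio is widely tested, so compare their product and debromination peaks on a small scale.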